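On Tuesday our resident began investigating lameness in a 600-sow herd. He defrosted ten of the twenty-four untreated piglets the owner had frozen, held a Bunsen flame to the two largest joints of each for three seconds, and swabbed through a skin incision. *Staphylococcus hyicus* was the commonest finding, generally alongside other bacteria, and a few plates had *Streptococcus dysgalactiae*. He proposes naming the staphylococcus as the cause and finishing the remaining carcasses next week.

Use 70% alcohol ahead of the flame on the remaining piglets, and swab a normal-looking opposite joint before the diseased ones. Three seconds of heat does not reliably sterilize hairy, defrosted skin. *S. hyicus* is a normal resident there, and crowded plates may also be concealing streptococci.

At each site he should remove debris, apply the alcohol, and wait for it to evaporate. With the container and wipes out of range, he can flame for 2–4 seconds, change to a sterile blade, and sample the joint lining without contacting skin.

Mixed plates may drop by around half, though this has not been rigorously established and he should track his own rate. Enough will remain to make the controls necessary. For each organism, he should divide positive joints by joints sampled in the affected and control groups. A clear excess in affected joints supports a causal role, whereas similar rates leave it unproven. Since *S. hyicus* does sometimes cause arthritis, abundant pure growth with lesions still counts, and histology can help with borderline cases.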